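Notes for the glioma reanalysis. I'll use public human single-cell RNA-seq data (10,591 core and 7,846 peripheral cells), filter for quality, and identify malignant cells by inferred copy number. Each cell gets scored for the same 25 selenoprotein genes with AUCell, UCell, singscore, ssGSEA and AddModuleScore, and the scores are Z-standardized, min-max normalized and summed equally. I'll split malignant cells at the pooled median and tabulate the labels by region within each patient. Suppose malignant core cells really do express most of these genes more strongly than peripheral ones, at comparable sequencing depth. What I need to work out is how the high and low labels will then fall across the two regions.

Your five scores all respond to how prominent these genes are relative to other transcripts in the same cell. Four use within-cell ranks, and AddModuleScore subtracts expression-matched control genes. A uniform rise in the whole transcriptome would therefore be invisible, while better gene detection could imitate enrichment. With most of the set specifically raised at comparable depth, neither should dominate. Standardizing and rescaling preserve each method's ordering, so the sum will retain their shared direction, although their agreement is not five independent confirmations.

Patient composition could also produce a regional difference, if a high-scoring tumour supplied mostly core cells. Your within-patient tables deal with that. With no real regional effect, core and periphery would have similar high fractions within each patient, though not necessarily 50%. A patient offset would hide a real effect only if it pushed nearly all of that patient's cells to one side of the cutoff, which would be obvious, and the continuous scores would still be informative.

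The median split also constrains the percentages, because half of all malignant cells must be high. If filtering preserves your starting proportions, about 57% will be core cells, so at most about 87% of them could be high. If the periphery loses more cells at the copy-number step, as is plausible, the core fraction will sit nearer 50% and the contrast will show mainly as peripheral depletion. This changes the percentages without reversing the direction.

You should therefore see high labels enriched in the core and low labels enriched in the periphery, both overall and within patients who have enough malignant cells from each region. Both regions will contain both labels, because single-cell scores overlap. As a rough illustration at your starting proportions, 65% high in the core would correspond to about 30% high in the periphery, with the actual gap set by the size of the expression shift relative to cell-to-cell variation.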